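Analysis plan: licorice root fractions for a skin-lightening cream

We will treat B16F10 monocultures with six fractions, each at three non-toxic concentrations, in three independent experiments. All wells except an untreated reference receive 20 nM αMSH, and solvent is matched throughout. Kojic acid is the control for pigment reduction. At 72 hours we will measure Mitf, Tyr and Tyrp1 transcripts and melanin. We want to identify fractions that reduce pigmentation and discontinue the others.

The standard analysis compares each fraction with vehicle and drops those that change nothing, which can discard useful material in a search for stimulators. B16F10 cells grown alone lack keratinocyte signals, so a substance that amplifies those signals can appear inactive despite a working positive control. Such negatives need retesting with an αMSH dose that does nothing alone, around 0.2 nM, or in keratinocyte co-culture.

Here, every test well already receives 20 nM αMSH, and we are looking for a decrease. The signal is present, so the standard analysis applies without an additional arm.

1. We will verify that αMSH raises Mitf, Tyr and melanin above the untreated reference, and that kojic acid lowers melanin.
2. We will calculate ΔCt as target Ct minus reference gene Ct, subtract the mean ΔCt of αMSH plus vehicle, and report 2^(−ΔΔCt).
3. We will read cellular and secreted melanin at 405 nm, subtract fraction blanks and normalize to protein.

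Fractions that reduce melanin dose-dependently will advance, and the others will be discontinued.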